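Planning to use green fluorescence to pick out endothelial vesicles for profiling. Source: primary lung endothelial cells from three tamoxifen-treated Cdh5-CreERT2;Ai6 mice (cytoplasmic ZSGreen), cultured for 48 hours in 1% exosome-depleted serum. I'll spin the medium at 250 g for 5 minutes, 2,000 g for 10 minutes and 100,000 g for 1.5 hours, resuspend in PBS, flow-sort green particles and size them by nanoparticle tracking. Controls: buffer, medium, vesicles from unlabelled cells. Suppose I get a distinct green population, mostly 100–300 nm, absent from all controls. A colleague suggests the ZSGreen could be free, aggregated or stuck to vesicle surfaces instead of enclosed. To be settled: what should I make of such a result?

Your colleague is right that the controls can't locate the protein. Unlabelled cells lack every form of ZSGreen, so subtracting their signal removes autofluorescence and medium background, but wouldn't remove green aggregates. Each alternative has to be weighed on its own.

Free protein is a poor explanation. A ZSGreen tetramer is roughly 100 kDa and a few nanometres across, so it pellets inefficiently in your spin and is too small and dim to give discrete sorted events. Carryover would mainly raise the background.

Aggregates are more credible, because ZSGreen can clump inside cells, dying cells could release those clumps, and nanoparticle tracking would size them as readily as vesicles. To overturn your reading, though, they would have to make up much of the green gate. Your clearing spins remove cells and large debris, and endothelial cells continually shed vesicles of this size that enclose abundant cytoplasmic proteins. In a healthy culture, I would expect bare aggregates to be a minority.

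Surface binding matters less for your purpose, since an endothelial vesicle with ZSGreen outside is still endothelial. To mislead you, protein diluted into the medium would have to coat serum vesicles, or those from contaminating cells, brightly enough to enter the gate. That is unlikely when its concentration is so much higher in the cytoplasm from which vesicles bud.

I would read the result as ZSGreen-bearing endothelial vesicles, most likely with the label enclosed, and proceed with profiling. The sorted population will favour larger, brighter vesicles, so nongreen particles aren't necessarily nonendothelial. Treating an aliquot with Triton is a cheap check, as vesicle events should disappear while most aggregates persist. You would need a protection assay to claim enclosure explicitly, but you don't need that claim to use the marker here.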